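Systems that keep changing can cover up their own early peaks. Bulk feed for insect larvae, for example, warms on its own schedule, probably through microbes and larval growth. One diet may run far hotter than another midway, yet both read alike at harvest. Only daily readings expose the difference. Any quantity that rises and falls can escape a final measurement in this way.

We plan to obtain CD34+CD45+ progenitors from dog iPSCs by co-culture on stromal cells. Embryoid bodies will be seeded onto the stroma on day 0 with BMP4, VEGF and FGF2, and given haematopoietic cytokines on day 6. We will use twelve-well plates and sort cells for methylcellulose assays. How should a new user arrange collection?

Here again an intermediate state is being sought in a system that won't hold still, and a late look would understate it. Progenitor number corresponds to feed temperature, and collection to the last thermometer reading. Waiting for a crowded well could lose the cells and wrongly discredit the stroma. Unlike temperature, however, each reading uses up a well.

Without stroma, attached dog embryoid bodies switched to erythropoietin-containing medium on day 6 show double-positive cells on days 6–7 and can lose them by day 9. Later floating cells become mostly erythroid. The cause is unknown, and stroma may move the window, so map it afresh.

1. Plate separate wells for daily staining on days 5–9, with spares for later days.
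2. Test floating and adherent cells separately, excluding stromal cells.
3. Multiply viable counts by the double-positive fraction.
4. Plan provisionally for day 7, then move the harvest to the measured peak.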